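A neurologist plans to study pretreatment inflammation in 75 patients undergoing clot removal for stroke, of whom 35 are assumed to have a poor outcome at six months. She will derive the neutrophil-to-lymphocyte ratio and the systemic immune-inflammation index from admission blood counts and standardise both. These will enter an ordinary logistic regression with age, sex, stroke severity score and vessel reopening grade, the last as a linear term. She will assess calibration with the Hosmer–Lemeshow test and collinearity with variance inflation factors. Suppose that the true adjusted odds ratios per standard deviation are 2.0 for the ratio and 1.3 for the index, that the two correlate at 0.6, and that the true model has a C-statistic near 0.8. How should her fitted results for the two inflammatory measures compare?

Both measures come from the same blood count, and the index is simply the ratio multiplied by platelets. Standardising changes their units without losing information, giving true coefficients of 0.69 and 0.26. In the regression, each is estimated from the variation it does not share with the other predictors. At a correlation of 0.6, 64% of each one's variance remains, so variance inflation factors will be about 1.6 or slightly higher. That widens standard errors by a quarter, too little to make the fit unstable.

Next comes fitting six coefficients to 35 poor and 40 better outcomes, where you might worry about separation or small-sample bias. Separation needs the groups to be almost perfectly distinguishable. A C-statistic near 0.8 implies substantial overlap, and treating reopening grade as linear avoids sparse categories, so it is very unlikely. Bias will inflate both coefficients by roughly 10–15%, which preserves their expected order.

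The largest loss comes through sampling noise. With an average outcome variance of roughly 0.18 after prediction, each coefficient will have a standard error of around 0.35–0.4. Their errors are negatively correlated, so signal lost by one tends to be credited to the other. The true difference of 0.43 therefore carries a standard error of roughly 0.65. The Hosmer–Lemeshow test will probably be unremarkable, but says nothing about that allocation.

She should expect the ratio to show the stronger association, with an odds ratio typically around 2.1–2.2 and a rough 95% interval of 1.0–4.7, against about 1.3–1.4 and 0.65–2.8 for the index. The ratio should come out ahead in roughly three samples out of four, reaching significance a little under half the time, compared with about one time in ten for the index. The analysis should broadly recover the true pattern, although it will seldom establish that the two effects differ.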